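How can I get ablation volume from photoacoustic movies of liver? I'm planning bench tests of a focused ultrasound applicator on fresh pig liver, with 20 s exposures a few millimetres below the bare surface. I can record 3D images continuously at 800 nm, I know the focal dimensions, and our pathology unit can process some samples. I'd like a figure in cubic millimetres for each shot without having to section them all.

At an ablation focus, the photoacoustic signal can climb and then sink while the ultrasound is still running. Nearby tissue tends to level off and sometimes gains more, so selecting the strongest increase can miss the core. This is known mainly from ex vivo mouse brain at 780 nm, and even there labs get different results. Whether it carries over to liver or 800 nm is an open question.

Start by sending pathology a few sites, one of them warmed too little to do harm. Plot traces from the centre, its surroundings and untreated liver. You want untreated tissue to stay flat, and a downturn before switch-off at the damaged sites only. Harmless heating hasn't been ruled out as a source of turns, so that mild shot matters.

Then process the movies like this:

1. Acquire 10 s before firing. For every voxel, calculate (signal − baseline median)/baseline median.
2. Throw out voxels that decrease right from the start. Keep the ones that go up first.
3. Average what remains within nested ellipsoidal shells that have your focus's proportions.
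4. Fit each average with an exponential heating curve, such as A(1 − exp(−t/τ)). Use just the 20 s exposure, or normal cooling will look like an interruption.
5. Flag shells with R² < 0.95, then tune that starting value against your sections. Make sure each one actually rose above noise, because a flat line also scores badly.
6. Put the inner and outer lateral radii of the outermost flagged shell into V = (4/3)πhr³, where h is the focus's axial width over its lateral width. Quote both volumes.

Don't stop at the last obvious dip. In brain, damage continues into shells that only plateau, and even the fit often ends one shell early.

If your sections agree with the turns, use these coarse ranges for the remaining shots. If you find either lesions without turns or turns without lesions, keep sectioning.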